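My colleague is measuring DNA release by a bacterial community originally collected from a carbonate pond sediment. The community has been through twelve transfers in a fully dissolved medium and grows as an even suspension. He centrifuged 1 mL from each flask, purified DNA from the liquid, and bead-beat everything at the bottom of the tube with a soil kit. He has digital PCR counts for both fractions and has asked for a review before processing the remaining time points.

His extraction is appropriate, and he should continue with it.

Bead-beating everything deserves scrutiny when the pellet includes environmental solids. Even a normal kit load can lose more intracellular DNA than its attached cells contribute, possibly because particles adsorb DNA or shelter cells. Findings differ among laboratories and materials, so anyone extracting raw sediment should check with whole-cell spikes, comparing separated cells, solids and the two combined.

Here, twelve transfers in dissolved medium have diluted the original sediment away. His pellet is biomass, with no matrix to remove. A preliminary slow spin would add handling and could discard clumps of the very bacteria he wants to count.

The remaining samples can follow the ordinary procedure.

1. Mix each flask and withdraw 1 mL. Process it promptly without freezing, since damaged cells would leak DNA into the extracellular fraction.
2. Centrifuge at 10,000×g for 30 minutes at 4 °C, or keep his existing settings if they pellet the cells fully.
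3. Draw off the supernatant without touching the pellet, and purify its DNA with no lysis step.
4. Resuspend the whole pellet in the kit's lysis buffer, bead-beat it, and finish the purification as directed. Record both elution volumes.
5. Carry sterile medium through both routes to reveal contamination, and include the usual recovery control.
6. Run digital PCR at two dilutions. Agreement after correcting for dilution indicates that inhibition is not distorting the counts.
7. Multiply copies per µL of eluate by the elution volume in µL, then divide by the culture volume sampled to obtain copies per mL.

He can then plot both fractions against time, keeping the handling identical throughout. Nothing about the community's origin calls for repeating the completed extractions or for adding a comparison with and without solids.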